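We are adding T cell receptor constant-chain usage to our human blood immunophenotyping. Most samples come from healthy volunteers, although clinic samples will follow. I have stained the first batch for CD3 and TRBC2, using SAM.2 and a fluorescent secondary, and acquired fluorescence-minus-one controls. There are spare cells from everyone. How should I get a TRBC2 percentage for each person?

Restain the spare cells for both chains before reporting anything. Anti-TRBC2 clones are not interchangeable, and SAM.2 can leave anywhere from a few to over a third of true positives among the negatives. Your controls show background but cannot expose those losses. Dividing by the sum of single positives also leaves bias.

1. Combine anti-TRBC2, such as JX1.1, with directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and a viability dye. Confirm that JOVI.1 stays bright and any secondary binds only its intended primary.
2. Gate live, single CD3+TCRγδ− lymphocytes.
3. Check several healthy donors, since reagent performance differs between laboratories. Require two distinct clusters, about 1–2% double positives and no more than about 3% double negatives.
4. Report TRBC2+ cells as a percentage of the entire gate.

If no reagent passes, report the TRBC1-negative percentage as inferred TRBC2, but only for healthy, resting cells with two clean TRBC1 peaks. Your clinic samples need validated dual staining, because tumors may lack both chains and TRBC1 alone can show spurious dim subsets even without cancer.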